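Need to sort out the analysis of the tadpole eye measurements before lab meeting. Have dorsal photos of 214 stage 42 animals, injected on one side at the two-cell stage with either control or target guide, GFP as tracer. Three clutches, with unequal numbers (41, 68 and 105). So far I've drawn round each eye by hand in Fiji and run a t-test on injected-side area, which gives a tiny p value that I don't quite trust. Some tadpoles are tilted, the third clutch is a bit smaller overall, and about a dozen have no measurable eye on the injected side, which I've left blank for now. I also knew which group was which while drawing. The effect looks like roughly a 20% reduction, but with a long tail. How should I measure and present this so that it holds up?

I'd remeasure blind, compare each injected eye with its uninjected partner, and treat clutch as the replicate. A 20% reduction may well survive, but your t-test treats siblings as independent, and the blanks probably drop your strongest phenotypes.

1. Have someone shuffle and rename the images, and hide the GFP channel while you draw. Repeat about 20 to check your consistency.

2. Set exclusion rules first, covering tilt, damage and GFP that isn't clearly one-sided. Judge tilt from landmarks other than the eyes, since it distorts the two sides unequally, and report exclusions by group.

3. Outline both eyes and divide injected area by uninjected area, which largely cancels the smaller third clutch. Controls should sit near 1. Check that uninjected eyes are similar between groups, and if they aren't, normalise to body length instead.

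4. Enter truly absent eyes as zero, leaving blanks only for unreadable images. Avoid logging the ratios, which would lose those zeros.

5. Calculate the mean ratio for each group in each clutch, then run a paired t-test on the three pairs. Report the difference with its 95% confidence interval, and expect a much less impressive p value. A mixed model with a clutch-specific guide effect is an alternative, but is more useful with five or more clutches.

6. Plot every animal's ratio, coloured by clutch, with the paired clutch means on top. Give the proportion of absent eyes alongside, and show typical, mild and severe photos. The long tail is expected from mosaic editing, so keep it, and check whether the medians tell the same story.

If time is short before lab meeting, remeasure a random 10 to 15 per group per clutch and call it preliminary. For publication, extra clutches will help more than extra tadpoles, along with a second guide or rescue and confirmation of editing. Photograph the next batch anaesthetised in agarose grooves to keep them level.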